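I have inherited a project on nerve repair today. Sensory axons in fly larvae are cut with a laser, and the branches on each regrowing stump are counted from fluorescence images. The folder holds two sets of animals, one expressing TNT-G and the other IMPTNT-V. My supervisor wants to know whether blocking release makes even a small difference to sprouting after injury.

Nothing in this folder shows me ordinary sprouting. IMPTNT-V might retain some activity and can affect branching on its own, so a small shift shared by both lines would vanish when I subtract them. I will repeat the injuries with matched reporter-only larvae beside both lines. Then I will calculate active minus reporter, inactivated minus reporter, and active minus inactivated, all with confidence intervals. The evidence against this control is thin, but I will call it neutral only if the second interval excludes any change that would matter for repair.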